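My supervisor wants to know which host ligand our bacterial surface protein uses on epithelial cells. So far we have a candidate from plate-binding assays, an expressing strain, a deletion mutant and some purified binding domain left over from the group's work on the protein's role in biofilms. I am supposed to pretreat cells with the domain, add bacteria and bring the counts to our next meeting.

That biofilm role matters. If this protein sticks to itself, the domain could occupy the ligand and then anchor incoming bacteria. I'd see no inhibition and wrongly discard our candidate. Simply omitting zinc wouldn't guarantee protection.

So my deciding treatment should be another adhesin that binds the candidate. Alongside it go buffer, our domain and a nonbinding counterpart, with all proteins equimolar. I'll log the clumped fraction beside each total, since flat counts with new clumps would hint at bridging. That explanation has little direct support, so I'd test it by comparing strain and mutant capture on immobilised domain.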